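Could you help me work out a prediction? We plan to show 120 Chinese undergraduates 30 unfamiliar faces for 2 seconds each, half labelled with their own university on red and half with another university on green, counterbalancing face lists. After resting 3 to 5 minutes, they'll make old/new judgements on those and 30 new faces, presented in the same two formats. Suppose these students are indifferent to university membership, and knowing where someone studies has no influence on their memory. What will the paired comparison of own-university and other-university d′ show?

With university membership assumed irrelevant, any systematic difference must come from something else separating the conditions. Counterbalancing removes differences in how memorable the faces are, and exposure and delay are matched. Because new faces appear in both formats, each condition has its own false-alarm rate, so a greater willingness to say "old" to one format should mainly shift the response criterion and leave d′ alone.

Colour remains, since own-university faces are always on red. Red could attract attention and improve encoding, imitating an own-group advantage. With 15 old and 15 new faces per condition, individual d′ differences might have a standard deviation of roughly 0.7, giving a standard error of about 0.06 across 120 students. Colour would therefore need to add roughly 0.13 to reach significance half the time, and about 0.18 to do so reliably.

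An effect that large is unlikely here. Each face is viewed for two seconds without needing to compete for attention, red appears on half the trials and so is hardly distinctive, and attention drawn to a background need not improve memory for facial features. Both colours also recur at test. Swapping colours for half the students would remove the formal confound, but it should not change the prediction.

The paired comparison should show essentially equal own-university and other-university d′, with a mean difference near zero and a 95% confidence interval extending roughly 0.13 either side of the estimate. It will most likely be non-significant, apart from the usual chance of about 5% of a false positive.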